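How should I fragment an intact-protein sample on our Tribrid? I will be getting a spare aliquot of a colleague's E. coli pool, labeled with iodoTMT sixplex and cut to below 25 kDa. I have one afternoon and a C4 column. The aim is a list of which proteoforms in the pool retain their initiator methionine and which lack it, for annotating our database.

Tagged samples usually require two things of each spectrum, and conditions that deliver one can starve the other. With intact iodoTMT proteoforms, sequencing energies release reporters poorly. Stepped HCD may give all six for just a quarter of cysteine-containing identifications, which is why quantitative work pairs 25% CID with 80% HCD to reach about 60%.

Your spectra will probably lack many reporters too. But methionine removal is read from the intact mass and the terminal fragments, and you are asking about the pool as a whole. An empty channel cannot change an entry on your list, whereas extra scans would shorten it.

Use a single stepped HCD scan at 30/40/50%. Search with the tag mass on cysteines, allow for methionine loss, and keep every confident identification.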